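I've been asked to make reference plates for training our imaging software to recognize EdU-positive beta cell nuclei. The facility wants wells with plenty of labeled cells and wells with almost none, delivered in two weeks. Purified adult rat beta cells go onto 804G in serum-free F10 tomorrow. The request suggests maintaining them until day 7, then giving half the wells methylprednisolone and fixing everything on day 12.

My positive wells are only useful if the steroid works, and day 7 worries me. These cells can become unresponsive to glucocorticoids by day 6 with no obvious loss of viability. I could hand over two sets of healthy, almost unlabeled wells, and the facility might blame the stain or the software.

There's nothing to gain by waiting. Exposure that begins by day 3 and continues keeps drawing cells into S phase for roughly two weeks, so I can still fix on day 12.

I'll start 1 µM 6α-methylprednisolone or vehicle on day 1, refresh on days 4, 7 and 10, and keep 10 µM EdU present on days 9–12. That should label something like a quarter of treated cells against a few percent of controls, which gives them their contrast.

The timing rule rests on little evidence, so if they want a later start for future batches, I'll first compare it with day 1, matching exposure and pulse lengths and including vehicle wells of each age.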